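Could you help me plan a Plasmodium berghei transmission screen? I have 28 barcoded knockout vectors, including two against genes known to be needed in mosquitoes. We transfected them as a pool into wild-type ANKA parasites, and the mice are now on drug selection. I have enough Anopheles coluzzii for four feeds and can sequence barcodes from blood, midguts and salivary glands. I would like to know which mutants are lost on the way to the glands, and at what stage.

The ordinary comparison of barcode frequencies before and after transmission is right for this experiment.

Extra validation is needed when a pool is built in a male-sterile line and crossed to males such as Δnek4. The sterility mutation may also act after fertilization, so a Δmap2 barcode can hold 50% of reads in blood yet become low and erratic in mosquitoes. There, you would track that share and prefer Δhap2. Your vectors went into wild-type parasites, so there is no shared mutation to test and no 50% benchmark. Go ahead as follows.

1. Collect blood from day 5 after transfection, once selection has cleared untransfected parasites. Keep mouse passages to a minimum.
2. Feed four replicates of about 50 mosquitoes, saving blood from each feed. You need these numbers because each mosquito may carry only around 20 oocysts.
3. Dissect midguts about 12 days after feeding and salivary glands at 21 days.
4. Sequence the barcodes and divide each mutant's reads by the total for its sample. Distrust mutants below about 1% in the input, since chance alone can remove them.
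5. Divide each midgut and gland frequency by the frequency in the matching blood meal, and look for depletion that is consistent across replicates.
6. Verify that your two controls are depleted, then confirm new hits with clonal knockouts.

Read the two mosquito stages together. Midgut counts measure DNA, so a mutant that copies its genome without making sporozoites will look normal until the glands. Also, different mutants in a pool can mate, and the partner's intact allele may cover a defect from the zygote onward. An unchanged frequency therefore does not prove that a gene is dispensable.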